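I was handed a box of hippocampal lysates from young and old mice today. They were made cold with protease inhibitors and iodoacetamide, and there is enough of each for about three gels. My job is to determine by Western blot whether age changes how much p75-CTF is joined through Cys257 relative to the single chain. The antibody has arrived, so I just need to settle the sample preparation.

My instinct is to skip reductant, but that can leave this fragment smeared and its monomer underrepresented, probably because it aggregates. I could mistake that for abundant dimer, and iodoacetamide is no guarantee against it. Our 5% β-mercaptoethanol buffer might erase the dimer, so I will make SDS buffer with 1%, which should clean up the lanes and leave the transmembrane bond intact. Every tube gets the same heating and waiting time. As that number reflects just one group's practice, my first gel will test pooled lysate at 0%, 1% and 5%, with gaps between them.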